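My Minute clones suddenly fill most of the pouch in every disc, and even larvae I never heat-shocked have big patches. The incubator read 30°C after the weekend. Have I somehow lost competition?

Probably not. Assuming you use hs-FLP, a weekend at 30°C most likely caused leaky FLP expression, which explains the patches without heat shock. Repeated recombination, including early events that make large clones, can fill the pouch even while losers are being killed. If your system includes Gal80ts, 30°C will also have switched on Gal4.

Don't use this batch for coverage. Check the incubator with a separate thermometer, then collect fresh eggs at a verified 25°C and compare your usual heat shock with no heat shock. Unshocked discs should have few or no clones, and shocked ones should return to your normal range. Meanwhile, Dcp-1 staining of the current discs can reassure you: death concentrated in Minute cells at borders means competition is still operating, although nearly full pouches have little border to score.

If big patches persist without heat shock, suspect that the cassette has flipped in a parental germline or that a stock is contaminated. An inherited flip labels the whole disc rather than patches, so check for uniformly labelled larvae too, and rebuild the cross from backups.

I would use fresh parents anyway, since 30°C can reduce male fertility. Keep stocks carrying both FLP and the cassette at 18°C, and leave a min/max thermometer beside the vials.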